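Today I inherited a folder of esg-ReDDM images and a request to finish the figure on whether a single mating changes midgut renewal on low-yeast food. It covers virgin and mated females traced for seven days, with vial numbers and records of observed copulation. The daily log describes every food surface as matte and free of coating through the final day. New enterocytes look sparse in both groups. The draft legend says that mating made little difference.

Before keeping that legend, I should ask whether the virgins make a fair baseline. They fail to when microbial slime grows on their food, probably helped by the absence of larvae, and drives their renewal up towards the mated level. I would then expect filmed vials and extensive replacement in virgins.

The log shows that the surfaces stayed clean throughout. The sparse new cells agree with it, and are what I would expect one week into a turnover that takes roughly a month. Doubling the preservative would fix nothing here, so I will analyse the experiment as it stands.

I will score the fraction of new enterocytes with the labels hidden, take one mean per vial, and plot those values beside the mated/virgin ratio and its confidence interval. Mating is documented, and I will confirm that this stock responds by day seven on ordinary food. The legend can stay, limited to this diet and period, if the interval rules out a meaningful change. Otherwise I will state the estimate and its uncertainty.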